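When does "absent" just mean "tested in the wrong place"? Today's reading offers two cases. Indole helps *Pseudomonas* survive an antibiotic, but mutants may need more or less of it, possibly because its benefits and stresses balance differently. Given only the parent's dose, they can appear unresponsive.

Then there's the doughnut-shaped activity pattern of the brain's grid cells. Picking time points randomly obscures it in recordings yet sharpens it in rhythm-free simulations, probably because activity peaks are informative only in the former. Both tests quietly favour one candidate.

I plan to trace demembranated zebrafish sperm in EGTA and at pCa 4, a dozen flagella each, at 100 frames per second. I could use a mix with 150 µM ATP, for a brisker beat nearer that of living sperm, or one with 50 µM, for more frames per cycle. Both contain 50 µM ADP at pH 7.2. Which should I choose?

Either mix must accommodate two treatments, and a treatment whose working range it misses will seem inactive. ATP is my indole dose or sampling rule, and calcium-treated sperm are my mutants. The brisk mix could convince me that they cannot beat.

That direction comes from zebrafish observations, still unexplained: added ATP raises frequency but lowers reactivation, potentially to nothing at 150–200 µM in pCa 4. I'll start with the second mix, retaining ADP to keep frequencies consistent. Before tracing, I'll check it against 100, 150 and 200 µM in both conditions, then use throughout whichever gives the most steadily beating cells in calcium.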